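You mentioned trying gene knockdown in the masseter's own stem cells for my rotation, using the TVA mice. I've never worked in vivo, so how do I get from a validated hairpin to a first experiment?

Start with a small delivery pilot before testing knockdown. Assuming you're using RCAS, it needs TVA and favors dividing cells, and adult satellite cells are mostly quiescent, so the easiest first experiment is in regenerating muscle, unless you're studying quiescence itself.

First, confirm that the animal and biosafety approvals cover you and these procedures, and arrange hands-on training. Check what drives TVA, too. A Pax7-CreER line with conditional TVA needs tamoxifen, typically 75 mg/kg daily for five days, then a week's washout. Pax3 drivers largely miss the masseter.

Meanwhile, clone your hairpin and a nontargeting control into RCAS with a fluorescent reporter, keeping the insert under about 2.5 kb. Transfect DF-1 cells, passage for a week or so, and concentrate the supernatant to at least 10^8 infectious units per ml. Freeze single-use aliquots. Recheck knockdown in TVA-positive myoblasts, since hairpins can behave differently in a new vector.

For the pilot, use three or four TVA mice and a TVA-negative littermate. Under isoflurane, with analgesia, injure one masseter with 20 microliters of 10 micromolar cardiotoxin. Inject 10 to 20 microliters of virus with a 30-gauge needle on days two and three, when proliferation is high. Provide soft food and weigh daily, since chewing may hurt. Practice with dye on cadavers first, because it's easy to overshoot or hit the parotid.

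Harvest on day seven, fix for about two hours in cold 2% paraformaldehyde, cryoprotect, and stain sections for Pax7, laminin and the reporter. If labeling is poor, check titer and TVA expression. If it's good, compare hairpin and control in roughly five or six mice each, score blind, and confirm knockdown in sorted cells. Allow two to three months overall, so request mice now.

If your question concerns quiescence, skip the injury and give concentrated RCAS by tail vein on three consecutive days, which can label enough cells in untouched muscle. Three weeks later, more MyoD in labeled cells and more labeled fibers than in controls indicate lost quiescence. Success varies between labs, so first check what fraction of masseter Pax7 cells you label. If it's too low, pilot an EnvA-pseudotyped lentivirus, which can infect nondividing TVA cells, though at modest efficiency.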